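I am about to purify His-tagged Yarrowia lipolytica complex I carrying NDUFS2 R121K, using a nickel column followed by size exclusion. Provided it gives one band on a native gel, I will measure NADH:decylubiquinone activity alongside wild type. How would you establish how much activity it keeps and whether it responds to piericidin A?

Most people would trust the single band and use NADH. However, the alternative dehydrogenase NDH2 can co-purify even in homogeneous-looking Yarrowia samples, giving a piericidin-insensitive rate that makes inactive complex I look active and resistant. Complex I oxidizes deamino-NADH, which NDH2 uses poorly, so changing donors largely removes that rate.

Run R121K and wild type with 200 µM deamino-NADH and 200 µM decylubiquinone, each with and without 1 µM piericidin A. Take inhibited wild type as your background, and credit the mutant only with activity above it.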